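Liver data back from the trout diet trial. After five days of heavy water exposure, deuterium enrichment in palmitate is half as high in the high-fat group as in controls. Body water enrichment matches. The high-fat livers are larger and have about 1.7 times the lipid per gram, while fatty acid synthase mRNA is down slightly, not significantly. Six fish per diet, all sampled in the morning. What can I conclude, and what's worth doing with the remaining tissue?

You can conclude that a smaller fraction of liver palmitate is newly made in the high-fat fish, but not that they make less. Half the enrichment in 1.7 times the lipid gives about 85% as much new palmitate per gram, assuming palmitate scales with total lipid. Livers just 18% larger would close that gap, so dilution by stored fat could explain the whole result.

The mRNA doesn't settle it, because six fish at one time of day could miss a modest change, and transcript levels track flux loosely.

With the remaining tissue, I'd work in this order:

- Quantify palmitate against a 17:0 internal standard added before extraction. For each fish, multiply the fraction newly made by palmitate per gram and liver mass, then compare per body mass, with confidence intervals.
- Separate triglyceride from phospholipid by TLC and measure amount and enrichment in both, to see whether storage fat accounts for the dilution.
- Include stearate, palmitoleate and oleate, since new palmitate gets elongated and desaturated.
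- If a difference remains, assay fatty acid synthase and glucose-6-phosphate dehydrogenase activities in frozen tissue.

These measurements give new fat retained in the liver, so check any saved plasma, muscle or visceral fat for exported label. If each diet had only one tank, treat the comparison as preliminary, because diet and tank are confounded.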